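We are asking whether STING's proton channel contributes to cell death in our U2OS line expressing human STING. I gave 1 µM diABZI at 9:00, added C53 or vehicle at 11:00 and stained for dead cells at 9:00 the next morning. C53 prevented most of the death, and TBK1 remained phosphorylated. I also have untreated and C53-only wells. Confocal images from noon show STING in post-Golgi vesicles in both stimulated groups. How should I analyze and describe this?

Go ahead with the ordinary comparison against vehicle. C53 experiments become ambiguous when the compound goes in before or with the agonist. STING can then get stuck in pre-Golgi puncta that keep activating TBK1, so a lost response may reflect where STING is. Your cells had two hours with diABZI first, well beyond the roughly one hour needed to reach the Golgi, and your images show that STING moved on. Labs have had mixed results on that trapping, so keep checking localization as you repeat the work.

Calculate the dead-cell fraction per well and average technical replicates within each independent experiment. Subtract the untreated value from diABZI plus vehicle, and the C53-only value from diABZI plus C53. Compare these two increases across experiments, reporting the difference with a confidence interval.

Your schedule would be too late for testing LC3 lipidation, which has saturated by two hours, but it suits next-day death. Describe the protection as supporting a role for the channel, and note that the evidence rests on a drug that could have other effects.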